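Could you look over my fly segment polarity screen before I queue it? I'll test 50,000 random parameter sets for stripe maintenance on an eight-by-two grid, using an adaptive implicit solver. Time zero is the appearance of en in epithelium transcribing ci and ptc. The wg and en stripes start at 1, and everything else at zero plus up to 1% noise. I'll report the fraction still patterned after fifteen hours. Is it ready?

Random rates often make the equations stiff, but your solver is built for that. The part I'd question is giving almost no product to genes that are already working. Their climb to normal levels is an event invented by the model, and a network with more than one resting state can remember it indefinitely.

Your WG stripe starts signaling at full strength while CN, the repressor of en, is nearly absent. Cells that should remain en-negative can switch on and stay on. You would count those parameter sets as unable to hold stripes, and so understate robustness. The noise won't reveal this, because every noisy start is still nearly empty.

Change the initial conditions before you submit. Zeroing ci, ptc and their proteins can make the success fraction about six times smaller, with the exact factor depending on the model. For each of your 50,000 sets, write the equations for ci, CI, CN, ptc and PTC in one cell with no EN or HH, set all five derivatives to zero, and find the root. Try several guesses to see whether it is unique, and don't substitute a long integration, which may oscillate. Load the answer into all cells outside the en stripe, remembering the wg cells. Leave those five species at zero in en cells, and hh at zero throughout. Then queue both versions with the same parameters, and give both fractions.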